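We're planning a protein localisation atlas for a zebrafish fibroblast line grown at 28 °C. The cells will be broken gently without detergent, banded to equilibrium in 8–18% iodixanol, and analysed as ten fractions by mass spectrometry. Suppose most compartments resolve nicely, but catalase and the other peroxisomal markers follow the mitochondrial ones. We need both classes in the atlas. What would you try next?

Everything in that design hangs on one physical property. When two populations happen to be similar in it, repeating the measurement more finely often gains little, while measuring a different property may gain a lot.

For you the property is buoyant density, and the one going unused is size. A particle twice as wide as an otherwise identical neighbour stops at the same level, but travels four times as fast. If you judged your organelles inseparable from their resting positions, peroxisomal proteins could disappear into the much larger mitochondrial class.

First make sure that the overlap holds in the full profiles, since a plot of two principal components can hide a separation. If it does, try sorting by speed. In a human osteosarcoma line, gentle lysis and finely graded pelleting distinguish this pair better than your type of gradient, probably owing to size. Other laboratories' results are mixed, and I can only suspect that fish cells will behave similarly.

Spin out intact cells at 200 × g, collect nine pellets at forces climbing to roughly 120,000 × g, and retain the last supernatant. Blot for both organelles, looking for reproducibly different distributions even where pellets contain both. If they still coincide, test pelleting followed by denser iodixanol, such as 20–27.5% steps, where mouse liver peroxisomes band below mitochondria.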